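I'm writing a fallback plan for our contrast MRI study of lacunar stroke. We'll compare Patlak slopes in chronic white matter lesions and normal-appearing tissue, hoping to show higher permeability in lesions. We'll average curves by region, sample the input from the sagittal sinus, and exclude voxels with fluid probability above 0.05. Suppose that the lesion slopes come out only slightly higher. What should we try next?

Cerebrospinal fluid in the masks is an unlikely culprit, since it can inflate lesion slopes and your threshold already deals with it. I'd look instead at the use of a bulk rate to judge a property of the wall. When a barrier becomes more porous while its area shrinks, the traffic across it may barely change.

Your slope reflects permeability and vessel surface together. Lesions can have fewer, wider vessels with less total surface, so a small excess could conceal a substantial defect, and you might abandon a correct idea.

Turn next to the intercept, plasma volume (vp). Some labs find it higher in lesions and rims and others lower, so look before assuming either. Report it by region, then run your repeated-measures comparison with and without it as a covariate, giving confidence intervals for both.

Your small difference may vanish altogether. That wouldn't show an intact barrier, since wide vessels hold more plasma per unit surface and the adjustment can remove too much. If you can add vessel architecture imaging, use it to estimate surface, and divide the slope by that to estimate permeability.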